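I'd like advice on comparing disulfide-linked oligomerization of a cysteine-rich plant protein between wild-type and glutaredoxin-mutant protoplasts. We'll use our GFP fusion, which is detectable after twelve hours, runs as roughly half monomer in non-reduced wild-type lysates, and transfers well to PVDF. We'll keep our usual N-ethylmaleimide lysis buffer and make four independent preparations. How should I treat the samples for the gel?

With so many possible links per molecule, I first ask whether the signal has room to move. Any assay already at its limit will understate a change. Some cysteine-rich constructs run entirely as oligomers in every genotype, probably because additional bonds make no difference to a subunit that is already attached. Those need graded reductant to expose a difference.

That problem requires the monomer pool to be nearly exhausted, and half of your reference protein is still monomer. A shift in either direction has room to show.

Use ordinary non-reducing SDS sample buffer, with the usual reduced aliquots run a few lanes away. Load the genotypes side by side at equal protein concentration, transfer the entire gel, and compare oligomer/(monomer + dimer + oligomer) in the non-reduced lanes across your four preparations.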